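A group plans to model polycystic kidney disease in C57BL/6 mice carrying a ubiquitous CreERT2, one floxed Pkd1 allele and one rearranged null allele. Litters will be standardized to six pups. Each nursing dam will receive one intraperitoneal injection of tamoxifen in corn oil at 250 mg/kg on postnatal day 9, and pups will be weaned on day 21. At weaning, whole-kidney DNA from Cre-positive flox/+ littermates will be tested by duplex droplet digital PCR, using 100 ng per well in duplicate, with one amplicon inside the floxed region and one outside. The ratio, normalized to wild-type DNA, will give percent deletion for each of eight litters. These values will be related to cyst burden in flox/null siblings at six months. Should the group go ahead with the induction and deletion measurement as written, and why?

The amount of tamoxifen reaching the pups depends on both the dam's dose and her continued nursing. A 250 mg/kg injection is high and could suppress feeding, lactation or maternal care, so more drug might deliver less while stunting the pups. However, milk transfer is inefficient, a single dose limits cumulative toxicity, and six-pup litters reduce competition. Delivery is plausible, and differences between litters will be measured.

Timing matters more. Pkd1 loss before about postnatal day 13 causes rapid cyst growth, whereas later loss causes disease over months. Tamoxifen reaches milk within hours, so much of the recombination should fall in the early window. Extensive deletion could therefore cause kidney failure long before six months. Limited milk exposure may instead give mosaic, survivable disease, but nothing stated establishes that. If the most deleted litters die first, or cyst burden plateaus, the relationship among survivors could flatten or even reverse.

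Could cyst expansion inflate the deletion estimate? Flox/+ littermates retain a functional allele and should be essentially noncystic at weaning, so they avoid this bias. They also lack the inherited null allele that would otherwise register as deletion.

Droplet saturation is another candidate. At about 3 pg per haploid genome, 100,000 pg ÷ 3 pg gives roughly 33,000 copies, and 33,000 ÷ 20,000 droplets is about 1.7 per droplet, comfortably within Poisson correction.

The assay does, however, measure a small loss against a large background. Only one allele can recombine, so deletion in 10% of cells gives a ratio of 1 − 0.10/2 = 0.95. An illustrative ratio error of 0.02 becomes 2 × 0.02 = 0.04, or four percentage points of cells. Thus the low deletion most compatible with six-month survival is where eight litters would be hardest to rank.

The group should not proceed as written. I am fairly confident that it risks either premature disease or poorly resolved deletion, though which is uncertain. It should first pilot the induction with early kidney assessment, and measure the recombined junction directly against the reference amplicon.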